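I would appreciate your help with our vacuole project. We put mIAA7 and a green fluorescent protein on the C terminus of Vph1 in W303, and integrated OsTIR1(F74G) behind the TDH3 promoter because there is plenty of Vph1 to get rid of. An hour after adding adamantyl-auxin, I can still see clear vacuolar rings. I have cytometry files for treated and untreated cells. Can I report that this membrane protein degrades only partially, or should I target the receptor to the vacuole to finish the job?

Reporting that now would risk blaming Vph1 for a limit imposed by your receptor construct. With the moderate ADH1 promoter, Vph1 can drop by about 90% in half an hour and by more than 95% in an hour. TDH3 is far stronger but works no better. It can leave extra target behind and also eat into the protein before you add auxin. One untested explanation is that target and ubiquitin ligase end up bound to different receptor molecules and never meet.

Here is what I would do.

1. Above all, replace the TDH3 cassette with ADH1-driven OsTIR1(F74G). Make an RNR1 version too, which is weaker and may act a little more slowly. Leave vacuolar targeting aside until you have tested these.

2. Keep your mIAA7 fusion. Include untagged cells to give the background, B, and tagged cells with no receptor to give the reference, N.

3. Treat all three receptor strains during growth with 0.5 µM adamantyl-auxin. Collect the signal, F(t), at 0, 15, 30, 60, 90 and 120 minutes.

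4. Work out how much was missing at the start, using 1 − (F(0) − B)/(N − B). Your treated and untreated files cannot reveal this, because both samples contain receptor.

5. Work out the share that survives treatment, using (F(t) − B)/(F(0) − B). For Vph1, anything that settles above 10% deserves further investigation.

6. Keep whichever strain has least Vph1 when you run your assay, provided that its starting level is acceptable.

7. If even the weaker promoters cost too much protein at rest, switch to estradiol-controlled GEM-GAL expression. Give 800 nM estradiol shortly before auxin. Adding them together costs about an hour, while inducing overnight produces more background degradation than ADH1.

The harm from TDH3 varies between targets and has been examined for only a few, which is why your original strain belongs in the comparison.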